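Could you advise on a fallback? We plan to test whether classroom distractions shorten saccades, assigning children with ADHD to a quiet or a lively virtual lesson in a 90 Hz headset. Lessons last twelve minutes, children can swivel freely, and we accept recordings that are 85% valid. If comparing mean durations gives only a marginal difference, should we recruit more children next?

First ask whether your treatment also changes recording quality. Anything that feeds a score and differs between groups can imitate an effect, and more participants only make that bias more precise. Mice that cling to a rotating rod, for instance, stay on longer and look better coordinated without walking any better.

Your lively lesson may provoke swivelling and tracking gaps. With about five samples per saccade, gaps could shorten measured durations, and you would credit distraction.

Passing your cutoff doesn't exclude this, even if most children lose under 1%. Before recruiting, compare loss between lessons and fit `duration ~ lesson + age + sex + percent_invalid`. Keep that continuous term even if the lesson causes the loss, because that route can be measurement error. Report adjusted and unadjusted estimates with confidence intervals.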